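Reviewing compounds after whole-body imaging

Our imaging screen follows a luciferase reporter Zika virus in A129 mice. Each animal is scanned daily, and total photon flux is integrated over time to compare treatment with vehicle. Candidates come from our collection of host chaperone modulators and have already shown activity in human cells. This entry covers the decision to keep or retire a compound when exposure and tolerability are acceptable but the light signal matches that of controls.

Test the compound in primary cells from A129 and wild-type mice before retiring it. A129 mice lack the type I interferon receptor, and a chaperone modulator may require that pathway despite having no obvious link to it. Imaging alone cannot distinguish this from inactivity.

1. Culture bone marrow macrophages from A129 and matching wild-type 129 mice, so that background does not confound the comparison.
2. Run drug and vehicle in parallel at concentrations that preserve viability, because dying cells also yield less virus.
3. Assay infectious titer and viral RNA, since compounds can affect luciferase directly. Wild-type controls must yield enough virus to reveal inhibition.
4. Calculate log10(vehicle titer / treated titer) by genotype to allow for unequal replication, and test the genotype-by-treatment interaction.
5. Record activity limited to wild-type cells as unresolved, and pursue interferon-competent systems. Activity in both supports retirement, while activity in neither points to cell-type specificity.
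6. Check suspected dependence with a receptor-blocking antibody, because the evidence behind this precaution is sparse. Do not promote a compound on these checks alone.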